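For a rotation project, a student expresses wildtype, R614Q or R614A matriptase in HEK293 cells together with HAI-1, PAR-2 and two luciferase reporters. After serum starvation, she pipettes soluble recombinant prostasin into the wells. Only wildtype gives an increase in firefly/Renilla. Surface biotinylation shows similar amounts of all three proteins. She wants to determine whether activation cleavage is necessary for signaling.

**1. Most people would first compare the mutants with wildtype and conclude that cleavage is necessary. Why is that unsafe?**

Soluble prostasin leaves R614Q silent even though this mutant can support signaling. The wildtype response validates the reagent only for wildtype, and biotinylation shows only that the mutants reached the surface.

**2. What should she do instead?**

She should omit the protein and cotransfect 100 ng of full-length, active, membrane-anchored prostasin plasmid per well of a 24-well plate, keeping HAI-1 unchanged. Every variant also needs empty-vector and inactive S238A prostasin conditions. She should add S805A matriptase and matriptase-free wells, then express each ratio relative to the matriptase-free wells sharing its prostasin condition.

**3. How should she interpret the repeat?**

R614Q should now roughly match wildtype, with inactive controls near background, showing that cleavage is not required. Only once R614Q works can she score R614A, whose behavior cannot be assumed. Recovery would suggest that anchorage matters without proving it, because coexpression also changes dose and exposure time.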